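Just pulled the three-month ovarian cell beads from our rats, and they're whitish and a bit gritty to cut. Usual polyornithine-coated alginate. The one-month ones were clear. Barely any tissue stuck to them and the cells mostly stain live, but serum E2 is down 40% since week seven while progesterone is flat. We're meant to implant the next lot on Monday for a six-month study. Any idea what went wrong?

White, gritty beads have most likely calcified. Calcium alginate can seed calcium phosphate deposits over months, even without overgrowth, and E2 can fall despite live cells and flat progesterone. Not all calcium alginate implants lose output, and mineral's role is unproven.

Check today with von Kossa on undecalcified beads (alizarin red also binds the gelling calcium), using the one-month beads for comparison and avoiding acidic fixatives. Grit that dissolves in dilute acid is a quick supporting sign.

Luteinization or reduced thecal androgen is less likely. Incubate intact and opened beads with FSH, with and without androstenedione, for 48 hours. Rescue by opening suggests a barrier, rescue by androgen implicates the theca, and neither suggests lost aromatase.

If the stain is positive, I'd postpone Monday's implants, since this appeared within half your study length. For the next lot:

- Replace the gelling calcium with strontium chloride, which may prevent both mineral and the E2 decline. Pilot the concentration and recheck coating, viability and secretion. Barium is a fallback, though the common mix of 50 mM calcium with 1 mM barium may still calcify.
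- Keep gelling brief and wash well in phosphate-free saline before the beads meet medium.
- Check for changes in alginate lot, buffers or diet.

If Monday can't move, treat it as a pilot of strontium against calcium, with extra rats for retrieval at weeks eight and twelve. Include matching empty beads, since strontium affects bone. Measure E2 weekly throughout, as any benefit may not last six months. A negative stain would send me to histology for collagen or debris.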